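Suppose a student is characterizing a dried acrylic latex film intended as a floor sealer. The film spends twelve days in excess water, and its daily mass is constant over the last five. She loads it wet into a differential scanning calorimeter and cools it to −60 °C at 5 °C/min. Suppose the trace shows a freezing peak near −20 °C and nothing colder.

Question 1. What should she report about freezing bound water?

She should report that none was detectable after twelve days' immersion to constant mass, on cooling to −60 °C at 5 °C/min. The peak she sees is supercooled free water.

Question 2. When would a missing peak be misleading?

It misleads when a dried film is wetted in the pan and scanned promptly. Surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C absorb water over days. Freshly wetted, they bind less water and show no cold peak even at −60 °C, although a week's soak brings one out near −45 °C. A scan stopping at −30 °C also misleads, because it misses that peak even in soaked film.

Question 3. Does either problem call for a repeat here?

Neither does. Her film had more than a week in water, its steady mass shows that uptake had finished, and her scan covered the relevant range. She can still calculate total bound water as total water minus free water. She should write up the negative finding with its soak time and scan conditions.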